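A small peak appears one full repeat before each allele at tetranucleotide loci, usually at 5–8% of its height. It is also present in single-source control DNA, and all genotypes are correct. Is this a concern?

No, this is normal stutter. The polymerase occasionally slips on the repeat during PCR and makes a product one unit shorter, and 5 to 8% is typical for tetranucleotides. It is expected in single-source DNA, and with correct genotypes there is no reason to change your PCR or rerun anything.

If the software labels these peaks, set a stutter filter for the position four bases before each allele. Use the manufacturer's or your lab's validated values for a commercial kit. For an in-house panel with single-source samples, about 15% is a sensible starting point. Expect some variation between loci, and slightly more stutter on alleles with longer uninterrupted repeats. When a heterozygote's alleles are one repeat apart, the shorter may also look a little taller because it includes the other's stutter.

Stutter at this level mainly matters if you move on to mixtures, where a minor contributor's allele can hide in that position and you would need thresholds for each locus. For your current samples, carry on scoring as you are.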